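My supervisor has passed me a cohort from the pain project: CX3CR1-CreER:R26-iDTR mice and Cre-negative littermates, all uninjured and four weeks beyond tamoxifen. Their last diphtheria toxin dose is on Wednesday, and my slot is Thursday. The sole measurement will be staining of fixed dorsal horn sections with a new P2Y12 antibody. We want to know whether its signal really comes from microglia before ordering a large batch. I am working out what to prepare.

What matters most is collecting the cord while microglia are depleted, so I will keep Thursday's slot.

I did pause over the date. In this line, the toxin removes dorsal root ganglion macrophages even weeks after tamoxifen. If I were measuring pain behaviour, their absence on day 1 could reduce the response, and I would wait until day 3 for their numbers to recover. But I am only asking which cells an antibody binds within a spinal section. Macrophages out in the ganglia contribute nothing to that image.

I will perfuse both toxin-treated genotypes in one session, cut matching lumbar levels and stain everything together. Iba1 will provide an independent check of depletion, and sections without primary antibody will show background. I will image coded slides at fixed settings, subtract background and average the signal for each mouse.

If the new stain overlaps Iba1 in controls and disappears along with those cells, that supports a microglial source. Signal persisting where the cells have gone would need explaining before we order.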